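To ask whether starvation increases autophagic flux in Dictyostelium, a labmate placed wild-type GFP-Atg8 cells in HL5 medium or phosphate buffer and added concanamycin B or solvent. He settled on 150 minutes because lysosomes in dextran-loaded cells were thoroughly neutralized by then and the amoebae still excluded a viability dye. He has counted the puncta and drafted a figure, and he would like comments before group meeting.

His checks show that the drug worked and the cells survived. They leave open whether the added puncta required autophagy. Prolonged concanamycin treatment can alter reporter counts even without autophagosome formation, and that contribution could differ between medium and buffer.

He should put GFP-Atg8 into a matched atg1 knockout and sample both strains every 30 minutes, fed and starved, with drug and solvent, in three independent runs. The quantity to plot is mean puncta with drug minus mean puncta with solvent.

A reproducible wild-type rise, together with impaired lysosomes, marks the earliest acceptable time. The first shift in the knockout marks the cutoff, unless saturation or failing health comes sooner, as it may in starved knockouts. That cutoff holds even if lysosomes are only partly neutralized.

He should select one intervening time for both conditions and confirm that the knockout's confidence interval there excludes a shift that would change his answer. Without such a time, he needs another dose or inhibitor. The figure should stay provisional until 150 minutes passes or the counts are repeated.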